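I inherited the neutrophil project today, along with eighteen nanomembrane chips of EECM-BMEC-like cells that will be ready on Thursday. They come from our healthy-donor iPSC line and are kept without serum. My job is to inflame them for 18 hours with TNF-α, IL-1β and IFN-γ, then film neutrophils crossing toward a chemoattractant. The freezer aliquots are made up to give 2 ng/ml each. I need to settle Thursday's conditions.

Above all, I must dilute those aliquots and titrate: 0, 1, 10, 25, 50 and 100 pg/ml per cytokine. These monolayers can shed cells at just 50 pg/ml, and most barriers fail around 25, so at 2 ng/ml I could be filming neutrophils crossing bare membrane. Large holes might also erase my gradient. I will check each entire live membrane by phase contrast before trusting any migration count. I expect about 10 pg/ml to activate while preserving coverage, but that guidance comes from one line, so ours needs checking.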